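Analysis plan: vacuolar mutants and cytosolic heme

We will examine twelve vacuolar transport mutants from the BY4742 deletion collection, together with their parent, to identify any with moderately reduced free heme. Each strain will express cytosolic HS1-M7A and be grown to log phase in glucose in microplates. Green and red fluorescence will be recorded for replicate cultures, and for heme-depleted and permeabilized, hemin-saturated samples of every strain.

Most people would simply compare M7A occupancy between each mutant and the parent, and here that is correct. The approach can fail when Hap1 is functional, as in W303, because low free heme leaves M7A nearly empty and decreases call for HS1. BY4742 inherits the defective HAP1 of S288C, so M7A should start partly filled, with room to fall. We will therefore convert each green/red ratio R to (R − R_empty)/(R_full − R_empty), using that strain's depleted and saturated samples, and flag mutants whose occupancy lies below the parent's by clearly more than replicate variation.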